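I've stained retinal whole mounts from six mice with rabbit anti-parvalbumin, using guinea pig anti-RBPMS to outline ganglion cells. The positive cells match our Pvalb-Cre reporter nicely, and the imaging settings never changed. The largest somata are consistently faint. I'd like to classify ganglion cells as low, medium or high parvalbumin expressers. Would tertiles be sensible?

Check the ranking first. Large ganglion cells can look faint with one specific parvalbumin antibody and bright with another, for unknown reasons. Your reporter confirms only which cells are positive, and tertiles would preserve any misordering.

Co-stain several retinas with your rabbit antibody and chicken anti-parvalbumin, including single-antibody controls for competition. Measure background-subtracted means within RBPMS masks, assign tertiles separately for each antibody, and cross-tabulate them by soma size. If large cells switch groups, neither average the signals nor trust the brighter one. Call them "less intensely labeled with the rabbit antibody" pending independent protein measurements.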